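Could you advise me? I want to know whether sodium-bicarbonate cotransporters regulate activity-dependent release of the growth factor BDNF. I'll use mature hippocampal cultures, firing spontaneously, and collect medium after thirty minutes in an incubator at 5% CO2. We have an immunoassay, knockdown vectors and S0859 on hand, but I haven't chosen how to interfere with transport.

Most people would worry about bicarbonate medium drifting alkaline, but your incubator takes care of that.

My concern is that your readout lies far downstream of the target, so a drug could change it by another route and be misread. Bafilomycin, meant to halt lysosomal digestion, probably also stalls some proteins in the Golgi, hiding their normal delivery to lysosomes.

Your other route is GABA-mediated inhibition. Removing it should increase firing and hence release, making transporters look like a brake on secretion.

At 50 µM, S0859 can remove postsynaptic GABA-A responses in a few minutes without inhibiting glutamatergic currents, and no safe lower dose is established. Use knockdown with a non-targeting control. Confirm slower pH recovery after an acid load, and check that isoguvacine-evoked GABA-A conductance is preserved. Treat any S0859 result as support only if you exclude receptor block at your dose and the knockdown agrees.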